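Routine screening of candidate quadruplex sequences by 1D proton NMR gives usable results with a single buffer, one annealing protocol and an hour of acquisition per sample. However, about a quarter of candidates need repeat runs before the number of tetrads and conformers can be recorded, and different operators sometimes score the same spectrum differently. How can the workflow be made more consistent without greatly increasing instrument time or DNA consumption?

Keep the screen, but add written scoring rules and a short check before the full acquisition.

1. Start with existing data. Have all operators score about 20 spectra blind, agree on reference examples, and sort recent repeats by cause: weak signal, poor shimming, slow folding or true heterogeneity.

2. Automate processing, with fixed line broadening, baseline correction and display scaling.

3. Define the categories. For example, call a single three-tetrad fold when the 10 to 12.5 ppm region integrates to 11 to 13 protons against resolved peaks, with minor species below 10%. Accept "multiple conformers" and "broad or unresolved" as final results, since more scans rarely help these.

4. Standardise preparation. Fix the DNA concentration, volume and delay after annealing, and check each sample's final pH.

5. Run a five-minute scout after temperature equilibration and automated shimming. Reshim if the DSS linewidth fails a set limit. Otherwise, acquire to a target imino signal-to-noise ratio, say 20:1, capped at an hour.

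6. Give borderline samples one defined follow-up in the same tube. A spectrum 10 °C warmer often separates overlapping peaks. If you suspect slow folding, remeasure after a few days instead. If a sequence with loop cytosines counts one tetrad short, recount near pH 5 without reannealing, checking that the other peaks still match. Protonation exchange in stacked C·C pairs may occasionally hide a tetrad's iminos near neutral pH.

Send only borderline calls to a second scorer, and compare agreement and repeat rates after a month. For important candidates that remain ambiguous, use recovered DNA for CD and native PAGE.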